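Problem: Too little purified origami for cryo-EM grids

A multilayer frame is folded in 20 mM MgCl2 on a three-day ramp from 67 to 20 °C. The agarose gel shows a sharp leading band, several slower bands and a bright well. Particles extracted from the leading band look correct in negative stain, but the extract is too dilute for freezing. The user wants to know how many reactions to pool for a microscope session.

Likely cause: The frame probably folds early, then associates during days of remaining warmth. Pooling would scale up that loss, so revise the anneal before calculating.

Remedy: Put fresh mixture in a temperature-controlled fluorometer, with excitation and detection both near 350 nm. After denaturing at 67 °C, record scattering for 30 minutes at each successive degree down. Large rises locate the folding window, which may be narrow and above 60 °C. Give each of those temperatures its time to plateau, usually 10–30 minutes, or about an hour if the signal keeps climbing.

Fold with 15 minutes at 67 °C, those holds and immediate cooling to 4 °C. A few hours often suffices.

Check: Scattering cannot separate monomers from clumps, so compare old and new batches on a gel and image the monomers. Revisit the window and holds if particles are incomplete. Trim warm time below the window if multimers persist.

The gain is not well quantified. Measure recovery from one new reaction, then divide the amount your grids need by that recovery.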